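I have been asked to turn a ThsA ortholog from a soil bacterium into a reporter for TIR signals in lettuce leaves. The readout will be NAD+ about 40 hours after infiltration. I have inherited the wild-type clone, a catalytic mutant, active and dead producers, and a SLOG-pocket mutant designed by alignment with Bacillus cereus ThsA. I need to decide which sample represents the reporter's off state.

I cannot assume the pocket mutant is off. The sensor may also suppress catalysis, and such mutations can make B. cereus ThsA lethal in Nicotiana benthamiana. That may not carry over, so I must test in lettuce. I will express mutant and wild type without producer, check for similar protein levels, and read extra NAD+ loss as autoactivity. I will call it signal-blind only if basal activity is not raised and active producer adds nothing while NAD+ remains measurable. Wild type with dead producer will define off, and the catalytic mutant will define no activity.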